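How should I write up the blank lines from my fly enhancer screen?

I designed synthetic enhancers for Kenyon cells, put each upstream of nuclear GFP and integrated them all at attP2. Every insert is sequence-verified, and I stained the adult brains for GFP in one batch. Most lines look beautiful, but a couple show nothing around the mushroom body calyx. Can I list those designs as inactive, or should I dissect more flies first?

Co-stain the blank lines for Dachshund to find out whether they still have recognizable Kenyon cells. If a line has lost those cells or changed their identity, even a working enhancer can look silent. Sequencing, attP2 and your glowing sister lines cannot exclude that, and neither can more brains stained only for GFP.

Use mouse anti-Dachshund and rabbit anti-GFP with spectrally separate secondaries on about ten age-matched brains per line, including a positive line. Other neurons also express Dachshund, so find the Kenyon cell body clusters by anatomy and image their whole depth. Score both channels in every brain, taking normal cluster size and brightness from the controls.

Then make the call, adding brain counts to each statement:

- If Dachshund-positive Kenyon cells contain GFP, the enhancer is active.
- If Dachshund looks normal and GFP is absent, there is no detectable activity at that age. Write, "Dachshund-positive Kenyon cells showed no detectable GFP."
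- If both are missing, the line is inconclusive. Write, "Neither signal was detected in this region, so Kenyon cells may have been lost and enhancer activity is undetermined."

In that last case, look at the rest of the brain. Dachshund elsewhere suggests the stain worked, while none anywhere means you should restain. Follow up with a second marker, a nuclear stain, a look at the mushroom body lobes and an independent transformant. You may have a harmful phenotype, although missing Dachshund proves neither that cells died nor that your enhancer is responsible. There is too little evidence to say how often this happens, so check each blank line.

List the three classes separately, and divide active lines by all tested lines for your success rate. Leaving out unresolved lines would flatter it.

You can skip the stain if an independent label already identifies the cells. If you have neither, say only that you saw no GFP in the region and did not check whether Kenyon cells were present.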